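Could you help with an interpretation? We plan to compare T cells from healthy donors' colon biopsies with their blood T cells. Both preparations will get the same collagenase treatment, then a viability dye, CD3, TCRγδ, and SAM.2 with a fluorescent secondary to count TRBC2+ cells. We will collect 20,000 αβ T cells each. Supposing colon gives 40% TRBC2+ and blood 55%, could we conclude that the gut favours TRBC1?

Most people would first blame unequal enzyme exposure, but you are treating both preparations alike.

I would look instead at how a cell gets counted: it has to be bright enough to cross a line. When a label is weak, some true positives fall short, and a small difference in brightness between samples becomes a large difference in apparent frequency.

Your label is SAM.2, which can leave dim TRBC2+ cells among the negatives when used indirectly. If colon cells display somewhat less receptor, more could be missed, and you would report a preference for TRBC1 that doesn't exist. For gut tissue this is only a suspicion, and laboratories' results with these stains are mixed, so test yours.

Anti-TRBC2 clones are not interchangeable, and your claim needs a validated dual stain. Add directly conjugated JOVI.1 for TRBC1, confirming that the other antibodies don't weaken it and that the secondary doesn't bind it. In both tissues from several donors, gate live, single CD3+TCRγδ− cells. Look for two distinct clusters, with blood showing about 1–2% double positives and at most about 3% double negatives. If double negatives abound beside a clean TRBC1 cluster, suspect missed TRBC2+ cells and try JX1.1 or KFNM. Dividing by single positives won't remove the bias, and counting TRBC1-negative cells is only a fallback for healthy cells with two clean peaks, unsafe if your gut cells are recently activated. Once the stain passes in both tissues, compare TRBC2+ cells as a percentage of all αβ T cells.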